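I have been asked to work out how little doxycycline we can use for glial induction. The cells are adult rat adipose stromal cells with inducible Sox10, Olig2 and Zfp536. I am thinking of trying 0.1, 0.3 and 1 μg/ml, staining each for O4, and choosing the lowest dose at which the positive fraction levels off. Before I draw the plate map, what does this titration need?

An O4 plateau might only tell me that I have enough Sox10. That factor alone makes these cells divide and stain for O4 without fully converting them.

I need counts of small, branched cells expressing myelin-associated glycoprotein (MAG), with vector-only and Sox10-only wells at each dose. Three to four weeks is the minimum wait, so I will allow six. Since MAG could partly track transgene strength, I also want a functional check. I will choose the lowest dose that matches the count at 1 μg/ml and gives axon ensheathment at that same dose.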